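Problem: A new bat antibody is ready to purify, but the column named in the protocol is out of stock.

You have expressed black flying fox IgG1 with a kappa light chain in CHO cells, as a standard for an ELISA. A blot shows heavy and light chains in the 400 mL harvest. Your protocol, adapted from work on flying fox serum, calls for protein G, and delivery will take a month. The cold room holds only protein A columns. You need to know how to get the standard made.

Use a protein A column. Recombinant black flying fox IgG1 can be purified in functional form on either resin. The protocol's preference for protein G comes from serum, which may contain several subclasses that bind differently, whereas your cells secrete just one. That explanation is untested, but the serum result is no reason to wait.

1. Confirm the subclass from the plasmid record, and check whether each binding claim you rely on concerns that subclass or whole serum. If your Fc turns out to be an untested one, align it with human IgG1 and inspect the protein A and G contact residues at the CH2–CH3 junction. A mostly conserved footprint justifies trying that resin.
2. Clarify the harvest, save a sample, and load below the column's capacity. Collect the flow-through.
3. Wash with 25 mM Tris, 25 mM NaCl, pH 7.4.
4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise promptly and exchange into PBS.
5. Compare load, flow-through and eluate by following the heavy chain. Surplus free light chain can pass through and make good capture look poor. Order protein G only if substantial intact antibody escapes a column that was not overloaded.
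6. Look for bands near 50 and 25 kDa on a reducing gel. Relative to human IgG1, the heavy chain may look slightly larger and the light chain slightly smaller. The size-exclusion peak should match human IgG1, at about 145 kDa.
7. Test antigen binding with a secondary antibody known to recognise your construct. Anti-bat reagents vary, so a weaker signal than a human control gives does not by itself show damage.

The evidence is limited to one bat subclass and does not establish equal yield or capacity on the two resins. Step 5 tells you how well capture works for your antibody.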